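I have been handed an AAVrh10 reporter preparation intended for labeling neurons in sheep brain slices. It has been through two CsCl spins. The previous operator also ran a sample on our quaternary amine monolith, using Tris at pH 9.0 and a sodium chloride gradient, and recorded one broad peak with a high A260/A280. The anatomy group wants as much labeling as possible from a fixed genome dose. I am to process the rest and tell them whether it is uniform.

Calling this lot uniform would confuse one peak with one population. Some full capsids display the negatively charged VP1-unique region, VP1u, on their surface. Their genome and density are normal, so both spins would have retained them. Separating them on this column depends on magnesium, and the earlier buffers had none.

AAV8 gives a distinct late peak at 10 mM MgCl₂, which largely merges with the main peak without it. AAV9 can resolve at 2 mM on a high-resolution monolith. Neither tells me what rh10 needs, so I will scout first.

1. I will prepare 20 mM Tris-HCl, pH 9.0, with 1% sucrose and 0.001% poloxamer 188, in versions containing 2, 5, and 10 mM MgCl₂. Each gets a matching eluent with 1 M NaCl.
2. I will dilute small portions of vector in a magnesium-free version to keep loading conductivity down, but equilibrate and wash with magnesium present.
3. I will run linear gradients to about 250 mM NaCl, stripping after each, and look for residual empties, the main full peak, and a later peak.
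4. I will process the bulk under whichever condition separates best, omit any late peak, and neutralize immediately. Position will decide the cut, since a mixture of late empty and full particles makes A260/A280 ambiguous.
5. I will reinject the fractions to see whether each returns at the same conductivity. I will also probe intact particles with a VP1u antibody, alongside a positive control heated at 60°C for 15 minutes. Exposure is the main difference I expect, with little extra deamidation.
6. I will compare transduction at several equal genome doses.

That last check matters because evidence for lower potency is thin and confined to AAV8 in one cell line. Even if a tenth of my genomes elute late and are completely inactive, removing them buys only about 11%.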